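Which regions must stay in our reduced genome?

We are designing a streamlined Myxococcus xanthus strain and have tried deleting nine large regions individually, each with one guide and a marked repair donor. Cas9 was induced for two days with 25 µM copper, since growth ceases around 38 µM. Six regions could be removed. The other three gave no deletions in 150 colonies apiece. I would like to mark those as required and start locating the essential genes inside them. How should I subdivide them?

Hold off on subdividing, because a dispensable region with a weak guide could give the same result. Your zeros only indicate frequencies below about 3/150, or 2%, at a dose gentle enough for continuous growth. Cells can survive far stronger Cas9 induction for one generation, and that may be enough to make those guides work.

Grow the three strains uninduced under selection, wash them, and expose them to about 190 µM copper for four hours without the donor's antibiotic. That is five times your arresting dose and well under wild-type tolerance of about 500 µM. Let them recover for five to seven days in soft agar without inducer. Screen about 300 colonies each for marker loss, then confirm by PCR from outside the arms and sequencing. The benefit is not firmly established, so record survival and frequency against uninduced and 25 µM controls.

Any region that is cleanly deleted is dispensable under your conditions. For those that remain, try other guides and check the donors before splitting them up, since failure after a pulse still does not prove essentiality.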